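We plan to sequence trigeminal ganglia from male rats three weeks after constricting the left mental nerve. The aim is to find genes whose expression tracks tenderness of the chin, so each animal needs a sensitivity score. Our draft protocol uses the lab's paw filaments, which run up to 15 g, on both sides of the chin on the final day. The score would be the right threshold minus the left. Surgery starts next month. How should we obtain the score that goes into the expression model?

Start with how a reading arises. A free rat investigates anything nearing its face, so it must be occupied. Eating does this, but thresholds during eating average about 16–32 g. Filaments ending at 15 g would give many different rats the same score.

Now write the final side difference as:

right − left = baseline difference + rise on the right + fall on the left.

Only the last term reflects tenderness. After constriction, the intact side's threshold can roughly double while the injured side stays put, so your genes could end up tracking the wrong side. Separating the terms requires these steps.

1. Spend about 12 days teaching rats to rear and eat biscuit continuously from your fingers. Remove it whenever they snatch.
2. With ethical approval, fast them overnight, test in the home cage and feed afterwards. Hold fasting and rewards constant.
3. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Starting at 8 g, press perpendicular to the skin, off the midline, until the filament bends.
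4. Go down after a flinch or fast withdrawal and up otherwise, counting slow sniffing turns as negative. Collect six responses around threshold per side. Flag complete nonresponders and assign 40 g.
5. Calculate grams as 10^(X + 0.20k), where X is log10 of the last force and k is Dixon's tabulated value for the response pattern.
6. Obtain three in-range baselines, then retest operated rats and shams from the second postoperative day onward.
7. Score each side's change from its own baseline, and compare it with sham changes.

Enter the left side's change in the model, and examine the right separately. If the left has not fallen relative to shams, there may be no mechanical tenderness to correlate with expression. The evidence for this approach comes from one laboratory's male rats over three weeks, so inspect your own time courses before paying for sequencing.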